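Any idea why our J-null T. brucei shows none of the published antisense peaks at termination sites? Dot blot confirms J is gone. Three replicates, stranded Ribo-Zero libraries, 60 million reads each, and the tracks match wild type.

My best bet is the library type. J-null antisense peaks show up with poly(A) selection but barely with Ribo-Zero. Depletion retains at least tenfold more baseline antisense, which probably buries them regardless of depth.

- Make stranded oligo(dT)-selected libraries from the same mutant and wild-type RNA.
- Keep multimappers and plot mutant over wild-type reads per million for each strand (5 kb windows, 1 kb steps) at the published sites, using the same genome assembly. Peaks confined to poly(A) RNA could reflect processing or stability as well as readthrough.
- If needed, try small RNA libraries from TRIzol extracts, with roughly 18 to 30 nt inserts, at 10 to 20 million reads each.

Meanwhile, try strand-specific RT-qPCR on published derepressed genes downstream of termination sites within clusters, since J loss has fairly local effects in T. brucei. If those and the poly(A) tracks are unchanged too, your null may have adapted. Compare it with wild type freshly treated with DMOG, and check whether the published figure also involved H3.V deletion.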